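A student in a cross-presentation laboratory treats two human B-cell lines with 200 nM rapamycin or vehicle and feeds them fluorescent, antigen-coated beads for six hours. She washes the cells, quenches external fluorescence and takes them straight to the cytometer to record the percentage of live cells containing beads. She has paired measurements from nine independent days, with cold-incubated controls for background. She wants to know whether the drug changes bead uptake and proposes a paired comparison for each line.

**Question 1. When does rapamycin treatment make a bead experiment hard to interpret?**

Trouble arises when T-cell IFN-γ is used as a measure of antigen processing. Treated B-cell lines can elicit less cytokine even after washing, including with minimal peptide. Such experiments should allow for a decrease and include a matched, subsaturating peptide control.

**Question 2. Does that concern apply to this student's measurement?**

It does not, because her cells go directly to the cytometer and never meet T cells. She measures internalised beads in the treated cells themselves. Neither weakened T-cell stimulation nor drug reaching a responder cell can contribute to that signal, so a peptide arm would add nothing.

**Question 3. How should she analyse and report the data?**

She should proceed as proposed. After subtracting background, she takes the drug-minus-vehicle difference for each day and runs a paired t-test within each line, provided the differences are reasonably well behaved. The mean difference and its 95% confidence interval describe rapamycin's effect on the percentage of cells taking up beads.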